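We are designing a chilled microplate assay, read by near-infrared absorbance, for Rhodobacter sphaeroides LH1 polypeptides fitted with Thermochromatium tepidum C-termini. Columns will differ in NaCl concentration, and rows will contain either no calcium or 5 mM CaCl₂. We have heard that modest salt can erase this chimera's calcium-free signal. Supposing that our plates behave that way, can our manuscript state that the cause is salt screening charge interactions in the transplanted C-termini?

Start from what a well reports. Its baseline-corrected LH1 absorbance is A = εlC, where ε is the absorption coefficient, l the liquid depth and C the concentration of complex. With a detection limit D, any concentration below D/(εl) looks like zero.

Let A₀ be the signal without calcium and A₁ the signal with it. At an ionic strength around 0.02 M, A₀ is small, and stabilisation by calcium makes A₁ roughly 3A₀. Around 0.06 M both yields are lower, and you can reach A₀ < D < A₁. A true calcium requirement would produce exactly the same inequality. Salty wells alone therefore cannot distinguish requirement from enhancement, and the decisive comparison belongs at low salt.

That sets the buffer. Compute I = ½Σcz² over all ions, chelators included, with c in mol/L and z the charge. Exclude phosphate, since it precipitates calcium. One workable choice is 435 mg Tris base with 221 mg Tris hydrochloride per 100 mL, giving pH 8.5 and I ≈ 0.014 M.

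It also sets the control. Adding 5 mM CaCl₂ raises I by ½(0.005 × 4 + 0.010 × 1) = 0.015 M, which 15 mM NaCl reproduces.

Accordingly, mix the matched α and β with bacteriochlorophyll a, and follow B820 while stepping octyl glucoside through 0.9%, 0.75% and 0.64%. Dispense equal volumes with no addition, 15 mM NaCl, or 5 mM CaCl₂ from a 1.0 M stock. Add wells with 45 mM NaCl, with and without calcium, duplicate everything, and read after chilling to 4 °C. Use the chimera throughout, because wild-type wells cannot establish what it tolerates.

Nothing in A identifies why C fell, so the answer to your question is no. Ionic strength itself is most likely responsible, but it could be acting on those terminal charges or on a complex that is only just stable overall. If the plates turn out as supposed, write: "Calcium enhanced assembly. Added NaCl left calcium-free assembly undetectable, most likely through increased ionic strength, a sensitivity that could arise from low overall stability or from C-terminal charge interactions."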